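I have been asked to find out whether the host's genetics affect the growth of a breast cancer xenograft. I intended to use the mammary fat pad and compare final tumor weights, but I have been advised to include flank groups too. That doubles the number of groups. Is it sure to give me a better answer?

With one site, I could dismiss a real effect. For MDA-MB-231, Rag1-null strain differences appear in the flank and go undetected in the fat pad, while losing host integrin α11 detectably reduces growth only in the fat pad. So yes, using both protects me from mistaking one site's null for a general answer, though it cannot guarantee detecting every effect. I will implant separate mice at each site, match sex, procedure and pain relief, test the host-by-site interaction, and name the site whenever I report a null.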